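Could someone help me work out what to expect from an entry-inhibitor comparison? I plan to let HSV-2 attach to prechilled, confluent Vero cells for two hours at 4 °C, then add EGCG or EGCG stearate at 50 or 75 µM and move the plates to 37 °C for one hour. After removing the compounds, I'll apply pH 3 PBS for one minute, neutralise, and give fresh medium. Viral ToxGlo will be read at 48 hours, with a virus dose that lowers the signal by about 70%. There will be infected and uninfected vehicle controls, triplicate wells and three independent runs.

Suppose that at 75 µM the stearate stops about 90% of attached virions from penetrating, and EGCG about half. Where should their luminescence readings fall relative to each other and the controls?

Let's start with what makes the light. Viral ToxGlo measures cellular ATP, so more surviving cells give more signal. It relies on a virus that damages its host within the assay window, and HSV-2 in Vero cells fits well. The acid rinse inactivates virions still outside, so blocking penetration should preserve ATP.

We do remove the inhibitors and then allow roughly two to four replication cycles. Could the virus that got through catch up? A tenfold smaller starting infection could do so if the dose were overwhelming. But our control retains 30% of its signal, which suggests we're within the responsive range, provided the titration hasn't already plateaued there. Fewer initial foci should then leave more intact monolayer. As a rough model, we let randomly placed foci overlap, so the surviving fraction is exp(−x). Survival of 0.30 gives x of about 1.2. Halving that gives 55% survival, and cutting it tenfold gives about 89%.

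The assay also assumes that the compounds leave cellular ATP and luciferase alone. Catechins can disturb both, and the stearate may linger in membranes. However, we expose the cells for just one hour and read two days after changing the medium. The stearate would have to suppress the signal by nearly 40% relative to EGCG to erase the predicted gap, which is unlikely. Uninfected wells given each compound would check that easily.

So we expect uninfected vehicle to be brightest, followed by the stearate, then EGCG, with infected vehicle lowest. With uninfected cells set to 100, rough readings at 75 µM are 80 to 90 for the stearate, 50 to 65 for EGCG and 30 for infected vehicle. The 50 µM readings should lie somewhat nearer the infected control if inhibition is dose dependent. The ranking should hold, although percentage ATP protection need not equal the percentage of virions blocked.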